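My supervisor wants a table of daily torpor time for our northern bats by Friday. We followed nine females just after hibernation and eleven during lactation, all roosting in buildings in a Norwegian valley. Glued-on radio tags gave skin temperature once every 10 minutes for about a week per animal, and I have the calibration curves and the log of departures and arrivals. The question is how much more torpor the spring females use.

Ordinarily I would take the temperature just before emergence as normal, reasoning that a bat about to fly must be warm. The flaw is that the tag measures skin, which in a cool climate may never read warm before she goes. If it showed 24°C and I subtracted 3°C, an afternoon at 22°C would pass as normal. The mode fails too once she has spent days cold. My spring females would lose the most torpor, shrinking the contrast I am meant to estimate. Emergence values are fine only where a reliable warm plateau leads up to them.

So I will apply the calibrations, remove invalid points, and rank each bat's entire week of readings together, catching warm spells on whichever days they happened. Her threshold is the 80th percentile less 3°C. For instance, 34.5°C becomes 31.5°C.

Before scoring anything, I must look at all twenty traces with those two lines added. A female warm for less than about a fifth of the week will have a cold percentile as well. I am watching for thresholds below about 30°C, extended cold periods left unflagged, and spring thresholds sitting beneath the lactation ones.

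Then I can fill the table. A bout requires two readings in a row, or more, beneath the threshold. Each row covers final arrival to next departure, or the calendar day if she skipped the night's flight. Rows missing over 60 minutes go. The rest get summed bout minutes and minimum skin temperature.

Doubtful bats remain, labelled as probable underestimates. As untested safeguards, I will try a higher percentile, margins of 2°C and 4°C, and leaving them out, and check whether the minima also separate the seasons. Nothing in that list recovers a bat with no warm readings.

I will add a footnote that these thresholds are working values, which only simultaneous core or metabolic data could confirm.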